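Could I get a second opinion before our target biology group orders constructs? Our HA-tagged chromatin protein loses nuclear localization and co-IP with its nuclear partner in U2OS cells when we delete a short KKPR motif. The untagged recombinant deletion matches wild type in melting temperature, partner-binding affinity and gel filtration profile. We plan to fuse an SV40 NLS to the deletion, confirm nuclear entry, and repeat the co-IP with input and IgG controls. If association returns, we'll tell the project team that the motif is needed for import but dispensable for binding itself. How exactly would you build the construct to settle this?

My first thought is that the SV40 sequence, PKKKRKV, looks rather like KKPR, so it could replace a basic binding contact as well as restore import. However, your untagged deletion already binds with wild-type affinity without any added NLS, which leaves little room for that explanation. The matching melting temperature and gel filtration profile also make misfolding or altered oligomerization unlikely.

Could two chromatin proteins co-precipitate simply through shared DNA? They could, but your purified proteins provide separate evidence of direct binding, so the co-IP only needs to show that association returns in cell extracts. An SV40 NLS might also drive stronger import than the native motif. That would matter for a claim about regulation or kinetics, but hardly affects yours.

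What remains is ordinary construct design. I would keep the existing vector, promoter, HA position and exact deletion boundaries, and add one SV40 NLS at the tagged end, since your wild type already tolerates an addition there. For an N-terminal tag, the order would be Met, HA, GGS, PKKKRKV, GGSGGS, then the deletion protein. For a C-terminal tag, use the deletion protein, GGSGGS, PKKKRKV, GGS, HA and a stop codon. Either arrangement should leave the signal accessible to importins without rebuilding the deleted site.

Run it beside your existing wild-type and deletion constructs, with the localization check, inputs and IgG controls you planned. I see no reason to delay the order. If nuclear entry and association both return, I would be confident telling the team that the motif is needed for nuclear import in U2OS cells and dispensable for binding this partner.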